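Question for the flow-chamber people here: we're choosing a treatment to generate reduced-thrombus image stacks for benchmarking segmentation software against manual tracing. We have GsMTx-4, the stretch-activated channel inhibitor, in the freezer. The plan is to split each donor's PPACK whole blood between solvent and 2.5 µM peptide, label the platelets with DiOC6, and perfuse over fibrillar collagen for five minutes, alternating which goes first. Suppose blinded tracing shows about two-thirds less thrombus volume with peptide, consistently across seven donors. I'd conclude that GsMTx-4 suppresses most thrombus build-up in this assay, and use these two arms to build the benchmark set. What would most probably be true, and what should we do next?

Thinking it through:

I first ask whether the traced volume could shrink while the thrombi stay the same size. DiOC6 is a lipophilic cation whose uptake depends on membrane potential, and platelets change as they activate and pack together. A peptide that alters ion flux could therefore alter brightness. However, tracing follows outlines and tolerates moderate dimming, and less activation should, if anything, preserve mitochondrial potential. Losing two-thirds of the volume optically would require much of each aggregate to vanish into the background, which seems unlikely.

The blood also changes while it waits. Platelet responsiveness drifts, PPACK decays, and red cells can release nucleotides. Splitting each donation and alternating the order should stop these from consistently favouring one arm across seven donors. Red cells may soak up some of this membrane-binding peptide, but that would weaken its effect rather than create one.

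Then I consider the thrombi themselves. As they grow, they release ADP and thromboxane, recruit passing platelets and raise the shear over their own surfaces. A modest reduction in calcium entry could be amplified through that feedback into a large volume difference by five minutes, so the size of the effect is believable. GsMTx-4 acts through the bilayer and could affect red cells as well as platelets, so the result wouldn't identify a particular channel or cell type. The stated conclusion claims neither, though.

Finally, the benchmark compares software with manual tracing of the same stacks, and that comparison holds whatever mechanism made the thrombi smaller.

Most probably, GsMTx-4 really does suppress most thrombus build-up under these conditions, and I am fairly confident of that reading. I would go ahead and build the benchmark set from the two arms as planned.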